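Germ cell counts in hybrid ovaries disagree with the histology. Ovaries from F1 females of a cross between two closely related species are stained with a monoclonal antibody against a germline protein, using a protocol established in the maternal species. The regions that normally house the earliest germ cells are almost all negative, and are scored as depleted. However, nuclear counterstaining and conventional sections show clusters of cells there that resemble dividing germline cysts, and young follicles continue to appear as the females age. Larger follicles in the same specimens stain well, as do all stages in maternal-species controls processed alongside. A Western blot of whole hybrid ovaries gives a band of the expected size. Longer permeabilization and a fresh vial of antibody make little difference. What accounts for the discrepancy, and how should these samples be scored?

The early germ cells are most likely present but undetected. Dividing cysts and a continuing supply of young follicles are strong evidence of a working germline, so the negative regions should not be scored as depleted.

The likeliest explanation is that the monoclonal recognizes only the maternal species' protein, and that this allele switches on late in hybrid germ cells. This can happen in daughters of Drosophila melanogaster females and D. simulans males, where the DSHB rat anti-Vasa misses simulans Vasa, which may be the only form detectable in the earliest stages. Other crosses need their own check, and both alleles could instead be reduced or delayed. Epitope divergence alone would not explain complete, stage-specific loss, since F1 females normally carry both alleles. Neither positive result excludes these explanations, because large follicles dominate the Western and the controls test only the maternal species.

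Stain both parental species and the hybrids together, using the monoclonal, a polyclonal against the same protein, and an independent germline marker. Failure of the monoclonal in the paternal species implicates the epitope, and early hybrid cells stained only by the polyclonal then point to a delayed maternal allele. If both antibodies work in both parents but miss hybrid cells positive for the independent marker, expression of both alleles is probably altered. RNA in situ hybridization can then show whether the transcript is also reduced.

Restain with an antibody validated in both species and rescore blind, using morphology plus the independent marker, as germ cells present and antigen positive, present but antigen negative, or absent. Reserve "depleted" for reduced counts by those independent criteria, and report any specimens that cannot be reassessed as indeterminate.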